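Reagents with narrow recognition make unfamiliar forms look absent. Antithrombin, a protein used to reveal 3-O-sulfate groups on cellular sugars, binds just some of the motifs bearing them. Its signal can vanish after an enzyme knockout although most of those groups survive.

Similarly, a sheep's antibodies to a swine-fever-related virus can go largely unnoticed when tested against only genotype 1 of classical swine fever virus, possibly because surface sites vary. Each assay lets part of a family speak for all of it.

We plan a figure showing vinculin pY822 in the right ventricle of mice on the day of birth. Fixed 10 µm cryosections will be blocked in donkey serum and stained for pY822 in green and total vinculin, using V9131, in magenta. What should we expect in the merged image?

Reading this merge means trusting one antibody to show all forms, though modification can defeat recognition. V9131 has a blind spot, like antithrombin and the single genotype, so authentic green signal risks being dismissed as dirt.

Expect magenta adhesions, green cytoplasmic puncta and little overlap. Neither V9131 nor V4505 labels the main pY822 pool in developing mouse heart, possibly because its conformation hides their epitopes.

1. Define cardiomyocytes with alpha-actinin and junctions with N-cadherin.
2. Capture whole cells in single high-magnification confocal planes.
3. Verify that puncta disappear in non-phosphorylatable Y822F newborn hearts. Phosphatase and a second phospho-antibody are weaker substitutes.
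4. Show separate channels and insets spanning cytoplasm and border, retaining the unmatched puncta.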